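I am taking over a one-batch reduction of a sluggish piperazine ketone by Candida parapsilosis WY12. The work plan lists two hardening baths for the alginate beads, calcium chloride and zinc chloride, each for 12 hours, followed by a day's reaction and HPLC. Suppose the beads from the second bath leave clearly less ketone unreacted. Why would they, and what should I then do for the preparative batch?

I should expect that outcome. Fresh zinc beads of this strain carry slow piperazine ketones some 10–30 percentage points further in 24 hours, even after half a day in the bath. If I assumed the metal must poison the yeast and defaulted to calcium, I would lose product. Rechecking on an easy ketone would mislead me, since both gels soon reach about the same plateau.

I can only speculate about why. Zinc could be supporting a reductase that depends on it, or it could loosen the cells or gel so that ketone gets in more readily. My conversion figures would show the gain without identifying its cause.

For the batch, I will form 1.5–2.0 mm beads in chilled 2% w/v zinc chloride, keep the 12-hour cure, and rinse three times with 100 mL of 50 mM Tris, pH 7.5, collecting the zinc waste. I will shake them at 300 mg per mL and 30 °C in 25 mM Tris, pH 7.0, with 10 mM ketone and 4% v/v isopropanol. Calcium beads last longer, but I need just one run, so I am using zinc.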